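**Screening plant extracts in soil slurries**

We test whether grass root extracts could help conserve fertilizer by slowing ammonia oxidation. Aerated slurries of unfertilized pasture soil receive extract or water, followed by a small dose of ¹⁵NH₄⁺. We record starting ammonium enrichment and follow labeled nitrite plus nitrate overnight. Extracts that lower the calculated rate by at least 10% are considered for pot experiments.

1. **Treat a 10–15% drop as provisional.** An extract that accelerates mineralization dilutes the tracer with ordinary ammonium, imitating an inhibitor even when replicates agree and plots look straight.
2. **Measure ammonium enrichment at about four times, including zero.** Divide the ¹⁵N accumulation rate by each slurry's time-averaged ¹⁵N fraction. This step matters most because it corrects unequal dilution.
3. **Run matched slurries with ¹⁵NO₂⁻ for every treatment.** Give both sets equal ammonium and nitrite, changing only the label. This estimate is independent of ammonium enrichment.
4. **Measure amounts and labeling of nitrite and nitrate.** Treat nitrate aliquots with sulfamic acid to remove nitrite. With f as nitrite's mean ¹⁵N fraction, nitrite oxidation is N = Δ[¹⁵NO₃⁻]/(fΔt), and ammonia oxidation is Δ[¹⁴NO₂⁻]/Δt + (1 − f)N.
5. **Verify that nitrate gains the label nitrite loses.** Soil can consume nitrite in other ways, invalidating these equations.
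6. **Advance only extracts whose effect survives step 2 or 4.** Otherwise, you may be selecting for faster ammonium recycling.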